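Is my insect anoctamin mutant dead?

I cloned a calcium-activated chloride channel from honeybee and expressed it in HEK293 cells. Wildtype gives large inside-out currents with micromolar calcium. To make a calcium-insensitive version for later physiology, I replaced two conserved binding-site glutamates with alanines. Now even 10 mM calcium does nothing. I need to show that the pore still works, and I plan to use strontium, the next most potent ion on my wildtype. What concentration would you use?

You can try 10 mM, but I would not rely on strontium at any dose. Like calcium, it is a hard ion that prefers oxygen ligands, so removing those glutamates probably hurts both. Your wildtype ranking cannot identify the ion that best survives the mutations.

Mouse TMEM16A illustrates this. Its wildtype needs about a thousand times more cadmium than calcium, yet millimolar cadmium opens single mutants that ignore 10 mM calcium or strontium. This includes mutants with no cysteine introduced.

You have another channel and two substitutions, so test the idea before trusting it. Titrate several chemically distinct divalent ions on both constructs. For cadmium, cover 10 µM to 10 mM in EGTA-free 140 mM NaCl with 10 mM HEPES, pH 7.2. Also add it to calcium-activated wildtype to look for block.

Take the ion whose activation is best preserved and use it at the end of each recording, with washout and untransfected controls. A specific response demonstrates a working pore, though perhaps only partly activated. If every ion fails, you still cannot declare the channel dead.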